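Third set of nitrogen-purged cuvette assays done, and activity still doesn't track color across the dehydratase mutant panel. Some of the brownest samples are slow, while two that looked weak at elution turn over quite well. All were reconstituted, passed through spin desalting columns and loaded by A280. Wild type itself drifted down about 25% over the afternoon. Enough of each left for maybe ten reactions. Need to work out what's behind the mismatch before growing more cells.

My best bet is that the color partly reflects iron sulfide colloids, which pass through spin columns and inflate A280, so I underload the brownest samples. The two pale but active mutants may have weakened cluster sites that reconstitution refilled. The wild-type drift suggests oxygen damage too.

1. I'll spin the samples hard and take sealed spectra. A dark pellet or raised baseline at 700 nm suggests colloids. If elution spectra exist, I'll check whether the pale pair's A410/A280 has since caught up with wild type's, suggesting refilling.
2. I'll measure supernatant protein by Bradford and iron by ferene, then renormalize my existing rates.
3. I'll assay in duplicate before and after 30 minutes of anaerobic reactivation with 0.1 mM ferrous iron and 5 mM DTT, sealing cuvettes inside the chamber and running wild type first and last. Recovery points to cluster damage.

Mutants that stay slow despite good cluster content are probably real catalytic defects. I'll freeze the remainder anaerobically.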